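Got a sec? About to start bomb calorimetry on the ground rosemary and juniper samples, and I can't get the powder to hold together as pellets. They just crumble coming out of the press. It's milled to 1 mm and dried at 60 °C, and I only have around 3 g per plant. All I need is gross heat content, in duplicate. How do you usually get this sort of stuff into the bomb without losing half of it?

Skip the pellets and use gelatin capsules. Pack in about 0.5 g of powder, weighing the capsule empty and full, and set it in the crucible with the fuse touching. A size 00 will take a bit less than that, so use 000 or split it between two. Burn three lots of empty capsules from the same batch to get their heat per gram, and subtract their share from each run. Duplicates will use only about 1 g per plant. Combustion bags work the same way and are easier with fluffy powder.

If you have neither, regrind a portion to 0.5 mm or finer, mix in a small drop of water and hold it in the press for a minute. Dry, coarse leaf tends to spring apart. Weigh the sample before wetting, or redry the pellet and weigh that. Failing that, press it with an equal, accurately weighed mass of benzoic acid and subtract its certified heat, about 26.45 kJ/g.

Whichever you use, fill with oxygen slowly so nothing blows out of the crucible, and repeat any run that leaves soot or unburnt bits. Duplicates should agree within about 1%.

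Dry a separate 0.5 g at 105 °C to correct for remaining moisture, but don't burn that portion, as both plants lose oils on heating.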